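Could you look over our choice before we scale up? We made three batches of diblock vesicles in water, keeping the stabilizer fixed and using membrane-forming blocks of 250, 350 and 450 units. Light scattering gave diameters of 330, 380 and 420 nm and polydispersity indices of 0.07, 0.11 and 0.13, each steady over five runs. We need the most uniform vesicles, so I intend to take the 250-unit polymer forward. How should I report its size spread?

Your lowest index belongs to the shortest membrane block, which is also the likeliest to leave small spheres among the vesicles. Light scattering underweights those and cannot identify shapes, so even a repeatable 0.07 could be your broadest sample. Hold the scale-up, and do not quote the square root as a spread.

Start with transmission electron microscopy on all three, because spheres can also hide behind a good X-ray fit. Next, collect small-angle X-ray scattering at about 1% w/w. Your vesicles are large, so ask for q down to 0.01 nm⁻¹ or lower to capture the first minimum near π/R, where R is the mid-membrane radius.

Use a vesicle model with independent Gaussians for R and wall thickness T. Hold the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6), and model smearing or drop the affected points near the beamstop.

Choose the vesicle-only batch with the smallest radius standard deviation over mean, and report that ratio. About 15% is relatively narrow. Finally, compare 2(R + T/2 + 2Rg) with your diameters, remembering that agreement confirms size alone.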